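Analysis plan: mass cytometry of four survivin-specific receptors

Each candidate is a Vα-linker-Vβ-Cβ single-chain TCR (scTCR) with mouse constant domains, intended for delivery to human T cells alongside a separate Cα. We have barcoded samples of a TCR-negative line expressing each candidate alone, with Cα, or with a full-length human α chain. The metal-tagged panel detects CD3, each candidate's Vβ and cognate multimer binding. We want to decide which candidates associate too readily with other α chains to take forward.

No candidate will be excluded on the existing samples. Nearly any α chain lacking another partner can carry this format to the surface. In T cells, β captures α while the supplied Cα competes for the scTCR, so exclusion will depend on mispairing that survives competition.

**Reagents.** Each candidate will be silenced by a CDR3α point mutation, verified to abolish multimer binding while preserving expression with Cα. Binding restored by intact parental α will indicate Vα replacement. Unsilenced candidates can bind simply by borrowing a chain's Cα.

**Samples.** Both versions will be barcoded in these conditions:

1. The scTCR alone defines background.
2. Adding Cα defines intended assembly.
3. Adding only α shows uncontested rescue.
4. Adding α and full-length β shows contested mispairing.
5. Adding α and Cα, with and without β, shows surviving intended binding.

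We will use parental α and several unrelated human α chains, avoiding murinized ones, which exaggerate pairing with mouse Cβ. The β will be nonparental and from another Vβ family.

**Ranking.** From untransformed Vβ intensities, we will calculate (condition 4 − condition 1)/(condition 2 − condition 1). CD3 cannot report mispairing once αβ receptors form, nor can Vβ once Cα is present. Preferred candidates will combine a low index, little restored binding and strong unsilenced binding in condition 5. The index is unvalidated and has no cutoff, so differences must exceed replicate variation.

**Confirmation.** Primary T cells will receive silenced scTCR with parental α, with silenced scTCR plus Cα as background. Functional assays will use titrated peptide and endogenously processed antigen, because saturating peptide magnifies the effect. Persistent mispairers will be retested with a disulfide joining Vα to the linker's C-terminal end, although Cα borrowing may remain.

**Limits.** Support for this approach is thin and confined to mouse constant domains. We will infer nothing about clinical safety or CD3ζ fusions.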